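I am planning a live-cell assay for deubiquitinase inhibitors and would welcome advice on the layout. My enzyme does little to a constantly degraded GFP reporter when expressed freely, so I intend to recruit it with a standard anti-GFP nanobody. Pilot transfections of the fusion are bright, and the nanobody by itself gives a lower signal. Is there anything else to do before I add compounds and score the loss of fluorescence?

A quick screen with that construct could label excellent inhibitors as inactive. A deubiquitinase held tightly on a reporter can preserve nearly all of it without cutting any ubiquitin. This effect exceeds that of the nanobody alone, so your pilot does not establish catalysis. Once the real background is subtracted, there may be hardly any range left.

The key remedy is one mutation in the binding interface. For vhhGFP4, begin with R35Q, which replaces the arginine preceding the conserved tryptophan of framework 2. Arrange the fusion as nanobody, mCherry and enzyme. It should still recruit usefully while making rescue depend on catalysis. E103Q is a second choice, but using both loses the advantage of recruitment. With another binder, screen several single interface substitutions.

Next, express every candidate in three forms, carrying active enzyme, catalytically dead enzyme or no enzyme. Measure both colors by flow cytometry so that you can correct for expression. Place transfected cells in logarithmic mCherry bins, and fit the mean EGFP and mCherry values with a four-parameter logistic curve. Using untransfected cells to set an EGFP threshold, find the mCherry level M at which each curve crosses it. Activity relative to a reference is M(reference)/M(test).

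Take forward whichever tether distinguishes active from dead best while retaining good brightness. Loosen it more if the dead form still glows. If the active form does no better than free enzyme, you need more affinity. Then make sure a validated inhibitor lowers the signal.

Finally, generate stable pools, give them compound dilutions for 16–24 hours, and derive IC50 values from EGFP as a fraction of untreated cells. Check hits against a different tethered deubiquitinase for nonspecific effects.

The evidence extends only to shortened USP7 and USP28 in 293T cells, so rely on your own dead control. Ub-R-EGFP also depends on K48-linked chains and may miss enzymes preferring other linkages.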